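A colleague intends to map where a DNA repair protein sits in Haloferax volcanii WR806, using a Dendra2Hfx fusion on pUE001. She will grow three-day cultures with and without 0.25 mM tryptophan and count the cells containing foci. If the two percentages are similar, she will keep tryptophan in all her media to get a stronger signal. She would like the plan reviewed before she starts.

Similar percentages would not justify that decision. With FtsZ1:Dendra2Hfx in this strain, stationary foci are about as frequent with uninduced pUE001 as with continuously induced pTA962. However, the uninduced spots are some ten times dimmer and clear on regrowth, while the bright ones often persist. That pattern is established for FtsZ1, and other proteins can behave differently, so her fusion needs its own check.

She should keep her two cultures, dilute each into matching fresh medium, and image at 0, 12 and 18 hours. Settings must stay constant and capture faint spots without clipping intense ones. With supplemented plasmid-free cells as background, she should add spot intensity, size and number to her percentages.

The regrown samples then decide the protocol. If both retain foci, she should verify the localization by an independent method. If only induced cells retain them, she should try tryptophan-free precultures with weaker or shorter induction, then recheck. If neither does, she should rule out failed expression by confirming that induced cells are clearly brighter, and then adopt continuous 0.25 mM tryptophan.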